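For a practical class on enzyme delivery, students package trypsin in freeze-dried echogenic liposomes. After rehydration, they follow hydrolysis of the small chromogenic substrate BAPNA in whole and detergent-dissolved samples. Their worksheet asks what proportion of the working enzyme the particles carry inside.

**Where does the color come from?** It comes from any trypsin BAPNA reaches, potentially including enclosed trypsin. Dissolved minus whole therefore undercounts loading.

**What should students measure instead?** They should treat whole particles with excess soybean trypsin inhibitor, a protein, and calculate 100 × surviving rate/uninhibited rate. The apparently unsuccessful inhibition reveals the sheltered enzyme.

**Does this necessarily hold for trypsin?** No, even tPA findings are inconsistent. Confirm that detergent plus inhibitor removes nearly all activity, and that detergent alone adds little beyond its effect on free trypsin.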